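A plant pathologist would naturally assume that a good resistance gene gives a much better disease score. But a gene can sharply reduce virus and yellowing while the leaves curl as before. Put those symptoms on one scale, and the curling makes real protection look feeble.

Now consider people tapping out a learned sequence. Switch the sequence and they slow down, then start adjusting within a few repetitions. Their average across the block probably understates that first disruption. In each field, something large gets combined with something that changes much less.

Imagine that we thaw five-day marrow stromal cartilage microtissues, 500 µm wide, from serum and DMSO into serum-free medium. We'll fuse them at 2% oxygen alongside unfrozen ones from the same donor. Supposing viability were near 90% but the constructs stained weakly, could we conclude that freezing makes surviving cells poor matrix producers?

Notice that we've combined the cells without asking where they sit, and a concentrated loss, once averaged, looks like a slight general one. Our interior behaves like the unchanged curling, and our surface like those first few taps. About 90% is what you'd get with nearly the whole outer 10 µm dead. We could blame the survivors for a defect at the joints.

So that conclusion would be premature. Direct dilution can kill surface cells, presumably because protein disappears too suddenly, leaving durable seams with little glycosaminoglycan. Locate the dead cells by confocal imaging, and repeat with a warm, DMSO-free 90% serum wash, followed by five minutes each at 50% and 10% before going serum-free. The seams should improve, although marrow stromal constructs may remain slightly paler than controls.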